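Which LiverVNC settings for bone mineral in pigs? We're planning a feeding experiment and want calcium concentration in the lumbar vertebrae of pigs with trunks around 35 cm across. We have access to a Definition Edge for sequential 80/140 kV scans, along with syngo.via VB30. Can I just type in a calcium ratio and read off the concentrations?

Best answer: No, you also need to disable the iodine beam-hardening correction. At that trunk size it overcorrects calcium, leaving some unsubtracted and putting concentrations about a fifth low.

Scan 50–300 mg/ml calcium standards in a pig-sized phantom with your protocol. The slope of low-energy against high-energy HU is your ratio. Don't extrapolate from a smaller phantom or another technique, since sequential ratios can climb with size while split-filter ratios drop.

This is proven in phantoms, and live pigs may give less accurate results. Process yours with the correction off and your measured slope.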